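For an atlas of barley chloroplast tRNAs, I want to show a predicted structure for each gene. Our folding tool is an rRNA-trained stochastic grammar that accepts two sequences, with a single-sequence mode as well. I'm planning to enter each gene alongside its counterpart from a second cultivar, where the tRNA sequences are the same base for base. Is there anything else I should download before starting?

Yes, download more distant homologs, and give each tRNA a partner sharing 55–80% of its bases. Expect about 20 points more sensitivity and positive predictive value than single-sequence mode provides.

The second cultivar merely aligns each tRNA to itself, which makes this sort of grammar predict too many pairs. Your atlas would show about as many true pairs as single-sequence folding finds, but the percentage of drawn pairs that are real would be roughly 10 points lower. For any gene with only identical counterparts, switch to single-sequence mode.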